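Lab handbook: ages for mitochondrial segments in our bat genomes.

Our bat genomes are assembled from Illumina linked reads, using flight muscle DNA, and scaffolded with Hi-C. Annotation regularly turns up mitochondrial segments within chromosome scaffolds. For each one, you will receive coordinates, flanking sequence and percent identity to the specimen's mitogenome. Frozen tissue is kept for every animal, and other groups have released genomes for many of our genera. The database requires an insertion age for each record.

The usual shortcut converts percent identity into time, but it trusts bases that may not belong to the locus. Mitochondrial reads are abundant in muscle, and an assembler may use them inside a correctly placed insertion. A true 90% match that reads as 98% looks about five times too young.

1. **Find the same flanks in independent assemblies of the species and its relatives.** Score absence only when the flanks join directly, because a gap proves nothing.

2. **Compare the identity of every copy.** Align all of them to one mitogenome, joined to itself so that matches can cross the origin. This is the decisive step, since orthologues should score almost equally. Distrust a copy several points above the rest.

3. **Resequence disputed or lone copies.** Use flank-anchored amplicons or raw long reads, which tie the interior to the chromosome. Overwriting is an inferred explanation and many high identities are real, so let these data decide. Without corroboration, enter "identity unverified, possibly much older" and give no date.

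4. **Set age limits from the carriers.** Sharing places the insertion before a species split, and an empty site suggests it came afterwards. Consult several genomes, because introgression and misassembly can mislead.

5. **Calculate from alignments over 150 bp, omitting the fast-changing control region.** Below about 10 million years and above 80% identity, reconstruct the clade's ancestral mitogenome and use (1 − f) × T. T is the ancestor's age, and f is the fraction of ancestor-to-modern differences at which the insertion has the modern base. For older copies, use K/(Vmt + Vnuc), because both sequences have been changing. K is their Kimura distance, and Vnuc is about 2.2 × 10⁻⁹ per site per year. Vmt is that segment's distance divided by twice the divergence time, averaged over species pairs.

6. **Record a range.** Estimates often miss their limits, so check against step 4 and a mitochondrial tree. Recheck any near-identical copy shared by distant species.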